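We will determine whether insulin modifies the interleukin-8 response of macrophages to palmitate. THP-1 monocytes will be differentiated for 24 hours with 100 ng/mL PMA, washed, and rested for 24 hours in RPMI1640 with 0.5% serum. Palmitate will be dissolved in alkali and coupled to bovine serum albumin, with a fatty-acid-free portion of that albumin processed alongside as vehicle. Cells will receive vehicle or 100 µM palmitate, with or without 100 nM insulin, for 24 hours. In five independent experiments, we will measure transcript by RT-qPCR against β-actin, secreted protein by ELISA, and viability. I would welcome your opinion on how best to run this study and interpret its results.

The albumin deserves the first look, because it can carry endotoxin and lipids that induce IL-8 in THP-1 macrophages. To masquerade as a palmitate effect, however, contamination would have to differ between treatment and vehicle. Yours come from the same albumin, processed in parallel, so that background is shared, and the insulin-only group reveals any effect of insulin on it. The design can answer your question.

Keep albumin concentration and final pH equal across all four groups, and report the palmitate-to-albumin ratio, since it determines the unbound fatty acid concentration. Run all four conditions from one differentiation in each experiment, adding insulin at a consistent time. Collect medium and RNA from the same wells, with parallel wells for viability. PMA-treated cells secrete substantial IL-8, so establish ELISA dilutions beforehand, and confirm that β-actin Ct values are steady at equal RNA input.

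The main test is the palmitate-by-insulin interaction in a two-factor analysis, with experiment as a block. Average technical replicates so that n is five, and analyse ΔCt values and log-transformed protein concentrations. This asks whether insulin changes the fold response to palmitate. Report the interaction with its confidence interval, and show absolute concentrations too.

If the palmitate response is larger with insulin and viability is comparable, conclude that insulin enhances it; if smaller, that insulin dampens it. A similar fold increase from insulin with both vehicle and palmitate indicates independent effects on that scale. Transcript and protein need not agree exactly, because RNA is a snapshot at 24 hours while secreted protein accumulates throughout. A nonsignificant interaction with a wide interval would leave the question open.

I would proceed as planned and state the conclusion for 100 nM insulin, a pharmacological concentration, in this macrophage model.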